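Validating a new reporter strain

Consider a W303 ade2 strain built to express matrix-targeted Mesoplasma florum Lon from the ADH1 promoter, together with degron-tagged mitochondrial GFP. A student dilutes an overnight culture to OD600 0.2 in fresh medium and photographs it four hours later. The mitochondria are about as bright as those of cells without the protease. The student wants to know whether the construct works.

These images cannot settle the question. Although the protease is expressed continuously, degradation in ade2 cells becomes apparent only as adenine is exhausted and growth slows. Inoculate a fresh colony into 5 mL of synthetic complete medium containing 19 mg/L adenine, shake at 30°C for 16–18 hours, and image without diluting back. Avoid extra adenine and supplemented YPD, which suppress the loss. The culture should redden, and a working construct should leave most cells much dimmer than protease-free and degron-free controls harvested alongside it.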